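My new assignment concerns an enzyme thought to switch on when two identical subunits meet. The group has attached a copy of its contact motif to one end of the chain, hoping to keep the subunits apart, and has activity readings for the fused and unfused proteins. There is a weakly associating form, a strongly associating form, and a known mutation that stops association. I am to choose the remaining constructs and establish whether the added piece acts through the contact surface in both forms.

What I need is a tail that cannot bind. Does the known mutation give me one? It only tells me that two damaged subunits fail to pair in solution. One damaged motif, leashed beside a healthy site, has a much easier task. Its local concentration could be millimolar, enough to keep the site mostly covered after a hundredfold loss of affinity. If that construct came out dead, I might wrongly blame the fusion itself.

Scrambling is the safer choice. I will keep the linker and the same residues, reordering them so that the important contacts no longer line up.

Would the strongly associating form just shrug off a weak tail? I cannot assume so. The features that hold its partner well may hold a mimic well too.

Each form therefore gets three proteins at matched concentration, with its actual activator and buffer: unfused, native tail and scramble. Inhibition by the native tail alone would implicate the surface, though it would not identify the partner. Experience with this design is narrow, so I will recheck the scramble whenever conditions change.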